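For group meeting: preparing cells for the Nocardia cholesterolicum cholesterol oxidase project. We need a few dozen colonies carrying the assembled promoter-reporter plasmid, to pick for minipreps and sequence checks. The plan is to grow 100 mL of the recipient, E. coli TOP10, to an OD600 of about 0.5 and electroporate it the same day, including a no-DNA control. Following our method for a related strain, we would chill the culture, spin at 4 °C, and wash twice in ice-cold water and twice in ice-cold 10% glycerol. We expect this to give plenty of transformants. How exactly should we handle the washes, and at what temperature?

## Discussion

The cells being washed are E. coli TOP10, so the waxy envelope and clumping associated with Nocardia have no bearing on the preparation. Cholesterol oxidase is also unlikely to matter. The cells do not yet carry the plasmid, the construct is a promoter reporter, and E. coli membranes contain no cholesterol.

Could the cells spoil their own suspension while waiting? They can leak ions, especially if warm, old or roughly handled, raising conductivity and encouraging arcing. However, an OD600 of 0.5, four cold washes and use on the same day keep that risk small. Washing at room temperature can work for E. coli, but a few dozen colonies is a modest target and offers no reason to change a dependable method.

Chill the culture on ice for 15 to 30 minutes, with the solutions, bottles and cuvettes also cold. Spin at about 3,000 to 4,000 g for 10 minutes at 4 °C and drain thoroughly. Resuspend gently in 100 mL of ice-cold sterile water, spin again, and repeat with 50 mL. Then wash twice in ice-cold 10% glycerol, using about 20 mL and then 5 mL. Swirl or pipette slowly, and remove each supernatant promptly, because the pellets loosen as the salt disappears. Finish in about 200 to 300 microlitres of 10% glycerol.

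Use 40 to 50 microlitres with about 1 microlitre of assembly, desalted if necessary, and pulse at 1.8 kV in a 1 mm cuvette. Add 1 mL of SOC immediately, recover for an hour at 37 °C, and plate alongside the no-DNA control.

Provided the assembly is sound, this is very likely to give ample colonies. Go ahead as planned, keeping all washes at 0 to 4 °C.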